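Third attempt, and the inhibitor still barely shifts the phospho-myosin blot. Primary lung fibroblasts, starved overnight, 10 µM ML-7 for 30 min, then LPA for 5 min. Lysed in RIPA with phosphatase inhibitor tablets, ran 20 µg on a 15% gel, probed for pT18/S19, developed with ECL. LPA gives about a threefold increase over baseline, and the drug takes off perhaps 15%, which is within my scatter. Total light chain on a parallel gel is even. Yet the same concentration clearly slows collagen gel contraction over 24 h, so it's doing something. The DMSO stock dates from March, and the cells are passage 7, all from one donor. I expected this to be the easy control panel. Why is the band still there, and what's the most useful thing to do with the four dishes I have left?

Most likely the band persists because LPA signals mainly through RhoA and ROCK in fibroblasts. ROCK inhibits myosin phosphatase and phosphorylates the light chain directly, so blocking MLCK does little, especially to the diphosphorylated form. Slower contraction over 24 hours could reflect off-target effects or toxicity, so check viability in those gels.

I'd use the four dishes for vehicle alone, LPA, LPA with 10 µM Y-27632, and LPA with both inhibitors, pretreating for 30 minutes with matched DMSO. Use fresh ML-7 if available. Lyse straight into hot SDS sample buffer and blot for pT18/S19, pS19 and total.

If Y-27632 collapses the band, you have your control, ready to replicate. A further drop with both suggests an MLCK contribution. If neither works, probe for MYPT1 pT853 to confirm that ROCK was inhibited.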